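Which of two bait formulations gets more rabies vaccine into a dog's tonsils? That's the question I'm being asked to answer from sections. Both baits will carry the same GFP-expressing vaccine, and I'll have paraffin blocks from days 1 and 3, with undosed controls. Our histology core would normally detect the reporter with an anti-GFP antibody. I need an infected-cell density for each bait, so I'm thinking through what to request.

Asking for anti-GFP alone would assume that every infected cell displays the reporter. I have a reason to check that. Fixed fox tonsil infected with SAD L16 GFP contains cells with viral nucleoprotein (N) and no detectable GFP fluorescence, apparently more so by days 2 and 3, though the evidence is only visual. I can't assume it carries over to dogs or to antibody detection of GFP. If it does, I could undercount day 3 for either bait.

First, and most important, I'll request N and GFP staining on the same section, in separable colours. I'll locate cells by N whatever their GFP status. That can be done readily enough, but it hasn't been established as the more accurate count, so I'm keeping both signals.

Next, each cell gets a GFP yes or no, which I'll read cautiously as a sign of active viral gene expression. I'll make sure double-positive and N-only cells are clearly distinguishable before scoring the full set.

Both baits, both days and the controls get the same acquisition settings. The undosed dogs define background in each channel.

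Then I'll divide counts by the area examined and plot densities by day for each bait. Beside them goes the N-only fraction: N-only / (N-only + double-positive). That tells me whether the signals separate in our material.

If the fraction is high, or rises by day 3, I'll request epithelial and phagocyte markers. The extra cells could be infected epithelium, but they could also be dead remnants or phagocytes that have collected antigen, and I don't want to credit a bait with those. Intact epithelial cells with inclusions have been infected, whether or not the virus is still replicating.

With few N-only cells throughout, I'll compare the baits on GFP. Otherwise I'll compare them on N, including the intact, inclusion-bearing epithelial cells and giving phagocytes and debris their own column.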